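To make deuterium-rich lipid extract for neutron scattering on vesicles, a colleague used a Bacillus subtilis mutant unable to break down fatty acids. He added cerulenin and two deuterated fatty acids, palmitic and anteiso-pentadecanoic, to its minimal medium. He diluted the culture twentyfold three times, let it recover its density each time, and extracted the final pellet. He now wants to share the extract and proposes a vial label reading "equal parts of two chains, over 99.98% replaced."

Neither claim on the label has been measured. The inherited fraction after n passages at dilution D is D^(-n), or about 0.01% here, but that is a best case requiring an immediate, total halt to synthesis. Clearance and adaptation can take five to eight such passages, and cells may grow well before replacement is complete.

He should analyze some extract now. Until then, the vial should say, "Three passages; native fatty acids may remain in unknown amounts." The next batch should be made as follows.

First, he should titrate his cerulenin lot, starting near 50 µg/mL, because potency varies. The right dose stops growth without fatty acids and allows it with them. The inhibitor should be freshly prepared and added just before inoculation.

Second, he can keep his pair of fatty acids, since one is high-melting and the other low-melting. Each goes in at 8 mg/L, carried by 10 g/L fatty-acid-free serum albumin. Any move to heavy water should be made gradually beforehand.

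Third, he should budget for five to eight passages, diluting 1:20 whenever OD600 reaches 0.8–1.0. Alongside each, he needs a culture with inhibitor but no fatty acids. Its growth would expose a failed block, though its failure to grow would not exclude slow synthesis.

Fourth, and most importantly, he should examine fatty acid methyl esters from every passage by GC/MS. Iso-branched chains and anteiso-17:0 were never fed, so they reveal native material. He should continue until these are undetectable or acceptably low, rechecking the cerulenin if they level off. Support for the passage range is narrow, so the chromatograms take priority over the schedule.

Finally, he should analyze the finished extract. Cells choose their own ratio of the two chains, and anyone making vesicles will need the measured proportions on the vial.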